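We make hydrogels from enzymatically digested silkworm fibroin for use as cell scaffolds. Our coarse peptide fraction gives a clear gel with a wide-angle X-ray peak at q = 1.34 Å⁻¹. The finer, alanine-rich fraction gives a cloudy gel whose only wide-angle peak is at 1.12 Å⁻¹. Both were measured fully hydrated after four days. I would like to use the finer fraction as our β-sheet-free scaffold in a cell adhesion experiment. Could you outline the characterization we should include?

The finer gel may be full of β-sheets, so establish its conformation before seeding cells. From d = 2π/q, your spacings are 4.7 and 5.6 Å. That shows a packing difference, but an oblique lattice can hide the strand reflection while the sheets remain intact. Small alanine side chains also let sheets stack much closer than the customary 8–12 Å, which could explain 5.6 Å.

1. Make infrared spectroscopy the deciding measurement. Prepare both gels in D₂O, free of trifluoroacetate, with the same concentration, acidity, counterion and four-day aging as before. An intense, narrow amide I band around 1620 cm⁻¹ supports β-sheets, even alongside a disordered contribution around 1650 cm⁻¹.
2. Look for fibrils with cryo-electron microscopy and small-angle scattering. Bundles could account for the cloudiness.
3. If you find both the band and fibrils, describe the gels as differently packed β-sheet materials and choose another control. If the band is missing, investigate other conformations.

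Few peptide families have been examined this way, so keep the stacking assignment provisional unless diffraction from aligned material supports it.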